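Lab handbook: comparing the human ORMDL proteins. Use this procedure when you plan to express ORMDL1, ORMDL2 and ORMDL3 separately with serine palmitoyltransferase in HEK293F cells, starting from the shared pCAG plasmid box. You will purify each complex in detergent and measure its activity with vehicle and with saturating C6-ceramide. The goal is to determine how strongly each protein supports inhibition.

1. Read the sequence just upstream of each start codon. Checking the gene alone misses a 14-nucleotide cloning remnant that makes most ORMDL3 apparently N-terminally short. That form assembles but leaves the purified complex deaf to ceramide.
2. Reclone through a site that omits all inherited bases. This fixes the ORMDL3 defect, although its mechanism is unsettled. For the other two proteins, it is a cheap precaution.
3. Preserve each native second residue. Alanine in place of ORMDL3's asparagine 2 almost abolishes inhibition.
4. Before reusing an old ORMDL3 plasmid, compare its product with remnant-free protein and a 16-residue truncation. The gel must separate these controls, or a single band means little.
5. Assay with and without ceramide, because gels can overlook one-residue changes. Expect intact ORMDL3 to cut activity by a little over half. ORMDL1 and ORMDL2 give weak inhibition anyway, so weakness alone doesn't indicate a faulty construct.
6. Identify the N-terminus of any persistent lower band by mass spectrometry. Keep an old plasmid that gives one full-length band and matches the clean version's regulation. Switch if recloning removes a lower band or restores inhibition.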